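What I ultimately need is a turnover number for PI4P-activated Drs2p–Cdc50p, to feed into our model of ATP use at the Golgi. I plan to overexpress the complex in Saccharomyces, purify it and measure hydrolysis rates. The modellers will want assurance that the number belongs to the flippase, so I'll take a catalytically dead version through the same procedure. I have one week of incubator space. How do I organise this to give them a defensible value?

Working backwards, my number is only convincing if a comparable amount of dead complex fails to respond to PI4P. So I need a mutant that I can actually purify in quantity.

My reflex would be D560N, removing the phosphorylated aspartate. But in this expression system it gives very little Drs2p or Cdc50p. I would use up my week and get an eluate so short of complex that its silence would prove little. E342Q, in the DGET dephosphorylation motif, comes through purification at wild-type levels with its partner. I'll express it with Cdc50p from one plasmid and treat both cultures alike.

Next comes the rate. Even the E342Q sample will consume some ATP independently of PI4P, probably through a contaminant, so I can't credit all hydrolysis to Drs2p. I'll quantify both preparations and assay matched amounts with and without PI4P, holding phosphatidylserine constant.

My PI4P-dependent turnover number will be the difference between those rates, in moles of ATP per second, divided by the moles of complex. I'll send the modellers the wild-type value under that name, with E342Q beside it as the control.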